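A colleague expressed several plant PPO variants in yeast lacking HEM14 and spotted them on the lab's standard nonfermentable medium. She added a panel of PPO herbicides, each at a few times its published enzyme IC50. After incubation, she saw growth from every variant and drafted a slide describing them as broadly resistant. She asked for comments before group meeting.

The claim needs evidence that these plates stop wild type. Yeast may tolerate anything short of hundreds of times the IC50, and pH affects herbicides differently. She should titrate each compound against wild type at pH 3 and pH 6, then retest variants where it scarcely grows. Reasonable first tries are saflufenacil at 500 µM and pH 3, and carfentrazone, which acid makes less effective, at 100 µM and ph 6–7. Even a strong inhibitor like fomesafen can fail at both, leaving enzyme or plant assays to settle resistance.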